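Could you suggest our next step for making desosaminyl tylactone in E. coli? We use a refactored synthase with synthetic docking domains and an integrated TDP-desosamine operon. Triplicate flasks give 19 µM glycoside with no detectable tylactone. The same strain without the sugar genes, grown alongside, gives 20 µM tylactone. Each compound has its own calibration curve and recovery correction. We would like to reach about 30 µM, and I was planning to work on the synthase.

Go ahead with the synthase, starting with an editing thioesterase at several expression levels. It clears stalled intermediates, but too much can reduce production, so tune it. Separately, restore the native docking domains, then combine whichever changes help. Expect modest gains, under twofold each, which together could reach your target. Their size depends on the synthase.

An absent aglycone peak can mislead when adding the sugar genes has sharply reduced total polyketide output. In that case, deleting host pathways that compete for the TDP-sugar precursor takes priority, even with complete conversion. Your matched strain settles this. Glycoside plus remaining aglycone, divided by aglycone without sugar genes, is 19/20, or 0.95. You have essentially no lost output to recover, so your reading is sound.

Test each construct against its parent in biological triplicate and pick winners by absolute glycoside titre. Keep measuring tylactone, and put the best synthase into the control strain too. Revisit sugar supply if aglycone starts accumulating or that ratio drops well below one.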